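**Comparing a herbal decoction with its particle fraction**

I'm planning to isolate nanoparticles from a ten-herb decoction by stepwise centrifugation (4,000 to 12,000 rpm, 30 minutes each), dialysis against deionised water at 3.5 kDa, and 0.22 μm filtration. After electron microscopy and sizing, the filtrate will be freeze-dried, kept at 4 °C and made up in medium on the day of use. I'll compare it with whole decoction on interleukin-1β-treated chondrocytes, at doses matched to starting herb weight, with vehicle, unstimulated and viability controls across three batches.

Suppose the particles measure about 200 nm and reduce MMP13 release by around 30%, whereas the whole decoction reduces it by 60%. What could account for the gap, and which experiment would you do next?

Matching doses by starting herb weight means that anything discarded during isolation counts against the particle fraction. Dialysis at 3.5 kDa removes free flavonoids, glycosides and other small compounds, along with loosely bound cargo. These are plausible suppressors of MMP13, and their loss could easily account for the gap.

Particle recovery also matters. A population centred on 200 nm lies close to the 0.22 μm filter rating, so its larger members may be retained, in addition to those already pelleted.

Freeze-drying could cause aggregation, and sizing beforehand would miss it. However, it would have to remove roughly half the effect to explain the gap alone. Retained polysaccharides may offer some protection, and aggregated particles still deliver their constituents to the well. Some size change is plausible, but it is a less likely cause than discarded material.

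The likeliest explanation is that activity is shared between the retained fraction and the material removed, particularly the small molecules. The next experiment is an add-back: test the particle fraction, concentrated dialysate, and recovered pellet and filter material, separately and recombined, against whole decoction over several herb-equivalent doses. Restoration towards 60% by dialysate would implicate small molecules, whereas restoration by the coarse material would implicate particle loss. Including undried filtrate and resizing the reconstituted sample would check drying in the same run.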